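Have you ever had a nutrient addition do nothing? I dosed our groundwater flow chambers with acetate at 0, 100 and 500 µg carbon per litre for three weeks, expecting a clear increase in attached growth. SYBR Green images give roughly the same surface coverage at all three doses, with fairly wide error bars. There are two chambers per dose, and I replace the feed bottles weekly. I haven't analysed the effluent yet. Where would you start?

I'd start with the feed, because the acetate may be disappearing before it reaches the chambers. At these concentrations, bacteria in a nonsterile bottle or tubing can consume it within a day or two.

Sample fresh feed, week-old feed, chamber inlets and effluents. Filter immediately through prerinsed 0.2 µm filters, freeze, and measure acetate by ion chromatography, since DOC will struggle to resolve your lower dose. If it vanishes upstream, replace the tubing and pump in sterile concentrate just before each chamber, at about 1% of total flow.

If it disappears across the chambers, coverage may be missing thicker growth or cells being shed. Compare confocal biovolume or ATP per area, along with inlet and effluent cell counts. Large clusters can stain only on the outside, which hides growth, so check them in side views and rely on ATP or attached cell counts if they look hollow.

If acetate passes through largely untouched, suspect another limitation, most likely phosphorus, or oxygen if your groundwater is nearly anoxic. Check dissolved oxygen, then try the top dose with and without 10 to 20 µg phosphorus per litre, adding about 100 µg nitrogen per litre if that is also scarce.

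A flat result is quite common, and two chambers per dose could easily hide a real effect. Next time, I'd run three at zero and three at 500 µg, image 15 to 20 preset positions each, and treat chambers as the replicates. Include the inlet end, where growth often concentrates.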